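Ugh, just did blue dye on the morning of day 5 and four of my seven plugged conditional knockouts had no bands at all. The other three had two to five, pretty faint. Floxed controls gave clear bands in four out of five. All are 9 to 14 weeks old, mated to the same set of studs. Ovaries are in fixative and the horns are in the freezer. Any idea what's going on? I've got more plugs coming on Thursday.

This looks like a real implantation defect, since your controls worked, though seven mice is preliminary. The likely causes, in order, are:

1. Attachment is delayed or failing, which fits the faint bands. Dye half of the next group on day 5 and half on day 6. Clear bands on day 6 indicate delay.
2. Embryos are missing, as one plugged control may also illustrate. Flush every bandless uterus before freezing. Blastocysts confirm failed implantation, while an empty flush means checking ovulation, fertilization and oviduct transport.
3. Progesterone is low, especially if your Cre acts in the ovary. Count corpora lutea in the fixed ovaries and save serum next time. If it is low, try 2 mg daily from day 3.

The frozen horns won't flush reliably, but keep them to confirm deletion by qPCR.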